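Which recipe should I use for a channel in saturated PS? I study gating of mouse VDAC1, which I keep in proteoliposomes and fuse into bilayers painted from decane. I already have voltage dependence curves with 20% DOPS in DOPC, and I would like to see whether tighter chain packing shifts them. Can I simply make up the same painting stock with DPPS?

Best answer: No, DPPS is too insoluble in decane, so any membrane you get may be short of it. Falling back on DOPS abandons your packing question.

Make a 30 mM lipid suspension in water instead. Add 1 µL of proteoliposomes to 5 µL, and dry that on the aperture under vacuum for an hour. Fill the cup, press buffer through to unblock it, fill the other side, and reseal with a brush carrying only decane.

VDAC may not withstand drying, so first confirm normal gating in identically prepared DOPS membranes. DPPS incorporation also needs checking.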